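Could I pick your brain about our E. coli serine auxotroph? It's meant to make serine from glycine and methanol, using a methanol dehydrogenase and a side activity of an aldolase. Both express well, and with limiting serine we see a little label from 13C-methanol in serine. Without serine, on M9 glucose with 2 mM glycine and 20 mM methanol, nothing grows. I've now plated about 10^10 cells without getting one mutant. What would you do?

I'd raise both substrates before plating any more cells. NAD-dependent methanol dehydrogenases typically have Km values of tens to hundreds of millimolar, and aldolases often bind glycine weakly, so your pathway is probably too starved for one mutation to rescue it. Try 100, 250 and 500 mM methanol against 5, 10 and 20 mM glycine, in sealed flasks with ample headspace. Include limiting serine, around 0.2 mM, and look for extra yield over controls without methanol.

The next suspect is formaldehyde detoxification. If frmA is still present, delete it, because that system drains the formaldehyde your aldolase needs. Recheck methanol tolerance afterwards.

If flux remains low, find the slow enzyme with a Nash assay on the frmA deletion strain given methanol. Little formaldehyde points to the dehydrogenase, so try the engineered Cupriavidus necator Mdh2 variant CT4-1. Accumulating formaldehyde with little serine labelling points to the aldolase, so try homologues or an error-prone library.

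Then move the selection into liquid, since your plates demand full serine independence in one jump. Run four to six lines in the best condition with limiting serine, diluting 1:50 every two or three days and halving the serine whenever yield rises. Allow a couple of months, freezing samples and testing without serine weekly. Check that anything that grows still needs methanol and incorporates its label, because a route from glycine alone would also pass your selection.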